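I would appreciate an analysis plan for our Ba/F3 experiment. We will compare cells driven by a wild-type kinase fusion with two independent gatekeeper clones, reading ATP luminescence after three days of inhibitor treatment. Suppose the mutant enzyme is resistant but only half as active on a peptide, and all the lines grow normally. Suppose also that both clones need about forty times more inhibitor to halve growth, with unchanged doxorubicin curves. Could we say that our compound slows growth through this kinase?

Yes, that result would support the usual on-target conclusion. A weakened gatekeeper mutant causes trouble when cells fail to become resistant and someone rejects the target on that basis. CDPK1 in Plasmodium falciparum is the example, with a resistant, half-active enzyme in parasites that remain equally or slightly more sensitive.

Your cells would be fortyfold resistant, in both clones, with no change toward an unrelated drug. Sensitization cannot produce strong, specific resistance, so you can analyze the experiment in the standard way.

1. Choose a dilution series wide enough to cover both plateaus in every line. The mutant clones will need a higher top dose, so keep the solvent concentration equal in all wells.
2. Run the wild-type line and both clones side by side, and repeat the experiment on at least three separate days.
3. Subtract the signal from medium alone, then express each well relative to the vehicle wells of the same line.
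4. Fit a four-parameter logistic curve for each line, compound and day to obtain the EC50 values.
5. Divide each clone's EC50 by that day's wild-type value. Average the logarithms of these ratios, calculate a 95% t interval, and convert the mean and its limits back to fold changes.
6. Show the inhibitor and doxorubicin ratios together, keeping the clones separate, so readers can see both the size and the specificity of the shift. List the peptide activity with the description of the mutant.

With ratios near forty for your compound and near one for doxorubicin, state that the compound slows growth of the wild-type fusion line by inhibiting this kinase.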